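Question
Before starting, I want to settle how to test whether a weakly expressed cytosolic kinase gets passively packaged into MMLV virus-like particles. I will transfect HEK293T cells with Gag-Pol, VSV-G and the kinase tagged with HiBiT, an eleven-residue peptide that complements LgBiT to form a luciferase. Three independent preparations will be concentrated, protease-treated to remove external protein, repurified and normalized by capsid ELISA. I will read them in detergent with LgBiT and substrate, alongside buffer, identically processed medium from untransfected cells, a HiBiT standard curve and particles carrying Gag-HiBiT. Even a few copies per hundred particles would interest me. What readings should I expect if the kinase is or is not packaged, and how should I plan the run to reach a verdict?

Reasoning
It helps to estimate what passive packaging could deliver. A particle with an interior about 100 nanometres across holds roughly half an attolitre, so a kinase at 10 to 100 nM would give about 0.3 to 3 copies per hundred particles, or fewer given the space Gag occupies. Your positive result would therefore be tens of thousands of times dimmer than fully tagged Gag particles, or dimmer still.

Is that simply undetectable? Ten billion particles at three copies per hundred contain about 500 attomoles, comfortably within the range I know HiBiT to reach. Kinase stuck to the outside should be removed by your protease step, so that does not worry me much either.

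The difficulty is deciding what zero looks like. LgBiT glows faintly by itself, and concentrated particle material could shift that background, whether by stabilizing it or by weakly complementing it. With thousands of Gag molecules per particle, a tiny effect could mimic your signal. I cannot say that this happens with MMLV, but neither buffer nor untransfected medium contains particles, so neither can exclude it.

There is also a route to real HiBiT signal without packaging. Cells shed vesicles, VSV-G encourages this, and those vesicles enclose cytosol, protect it from protease and can copurify with particles. Untransfected cells have no tagged kinase to reveal this, and capsid normalization cannot correct it.

An unpackaged kinase could therefore read well above both of your blanks, and a packaged one only modestly higher. With each preparation, I would make particles with untagged kinase and read them at matched capsid. I would also process cells given tagged kinase and VSV-G without Gag-Pol, matching those by producer cell number. Run your standard curve in the untagged particle lysate.

Call the kinase packaged only if all three preparations clearly exceed the particle background plus the vesicle contribution, treating a narrow excess as unresolved because Gag may alter vesicle shedding. I am fairly confident in that test, and if there is no excess, report an upper limit in copies per hundred particles.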